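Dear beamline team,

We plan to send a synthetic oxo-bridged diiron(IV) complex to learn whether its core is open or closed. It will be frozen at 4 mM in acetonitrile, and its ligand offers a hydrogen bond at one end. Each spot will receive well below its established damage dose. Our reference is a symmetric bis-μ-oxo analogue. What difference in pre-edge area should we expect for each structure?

Dear colleagues,

Most people would first fear reduction of iron(IV) in the beam, but your dose limit covers that.

My concern is the expectation that each structure has its own value on one measurement. When two share a value, the result is easily awarded to the favourite. Plant geneticists face this when a PCR band announces gene replacement, although donor DNA inserted elsewhere can give the identical band.

An open core should be several times stronger than your reference. Unfortunately, a closed one might be too, if your one-sided ligand makes its bridges unequal. Such distortion can increase a calculated area around fourfold. The basis is a single enzyme model, so treat this as a risk of falsely assigning an open core, and not as a forecast.

Even a fourfold increase would therefore leave your question unanswered. Please calculate open, symmetric closed and distorted closed structures with your ligand, and request EXAFS time. Provisionally, expect Fe–Fe around 2.8–3.0 Å if closed and at least 3.2 Å if open. Make a Mössbauer sample from the same batch. Two doublets would be inconclusive, but one narrow doublet, together with a long distance and strong pre-edge, would support the open structure.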